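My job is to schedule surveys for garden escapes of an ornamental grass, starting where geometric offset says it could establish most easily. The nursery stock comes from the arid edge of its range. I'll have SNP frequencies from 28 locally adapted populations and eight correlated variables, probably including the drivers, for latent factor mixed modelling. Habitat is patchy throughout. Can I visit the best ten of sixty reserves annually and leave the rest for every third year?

That cutoff relies on a ranking built from many entangled predictors and few independent observations. Fitted together, such predictors trade effects almost arbitrarily, and squared estimation errors accumulate in the final score.

If I put all eight into one model of 28 populations, noise will probably exaggerate the mismatch at some reserves. A welcoming reserve could look hostile, and the grass would get three years unobserved. So the fitting has to be settled before the calendar.

I'll run one model per standardized variable and assemble the effects into B, with L SNP rows and eight columns. Each reserve gets dᵀBᵀBd/L, with d its scaled difference from the stock's origin. I'll be counting shared effects again and again, but with the drivers included that can damage rankings less than joint fitting does. Since this hasn't been validated on real data, I'll also rank by squared Euclidean distance and repeat with each population withheld. Annual visits will go to the reserves with the lowest offsets from the stacked fits, plus any that those checks move into the top ten.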